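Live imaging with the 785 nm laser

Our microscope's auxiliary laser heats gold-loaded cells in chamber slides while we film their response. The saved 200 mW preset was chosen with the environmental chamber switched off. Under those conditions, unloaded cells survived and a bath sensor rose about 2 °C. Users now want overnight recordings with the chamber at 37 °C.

The natural first try is the preset, since 39 °C seems harmless. Expect damage instead, because tolerance can shrink three- to fivefold despite mild bath readings.

1. Expose unloaded cells at 37 °C for the usual duration to 0, 20, 40, 60, 80 and 100 mW, because starting higher may miss the safe range.
2. Compare viability and counts in exposed fields with unexposed controls after 24 hours, because injured cells can vanish.
3. Work below the first decline, requiring 90% viability three times to allow for variation.
4. Repeat for each line and objective, because the factor is unverified for these optics.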